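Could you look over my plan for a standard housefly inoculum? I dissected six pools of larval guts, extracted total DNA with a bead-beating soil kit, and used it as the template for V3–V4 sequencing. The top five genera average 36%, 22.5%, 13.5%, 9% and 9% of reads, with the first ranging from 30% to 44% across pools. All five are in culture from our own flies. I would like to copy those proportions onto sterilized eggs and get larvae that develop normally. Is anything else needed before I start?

Go ahead and use the proportions you have. The time to distrust such a recipe is when the libraries were made from reverse-transcribed RNA. Ribosome content differs with taxon and growth state, so those reads can overstate the leader or put another genus first, and cells mixed to match can harm the host. Your template was total DNA, so that distortion is absent and you need no new survey.

1. Divide each mean by the sum for your chosen genera, which is 90%. The shares are 40%, 25%, 15%, 10% and 10%.
2. Compare the largest share with its surveyed range. You would add members if rescaling had pushed it far above that range, but 40% sits comfortably inside it.
3. Plate the substrate your larvae normally feed on, and use the counts to choose the total dose.
4. Grow the isolates separately, then bring them to the same viable density in nutrient-free buffer. For 10 mL of inoculum, combine 4.0, 2.5, 1.5, 1.0 and 1.0 mL.
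5. Give replicate dishes of sterilized eggs the mixture, the natural community or sterile buffer. Compare larval survival and weight, counting each dish as one replicate. Do not stop at hatching, which can look normal even with a damaging inoculum.
6. Culture the guts of survivors to see which proportions established themselves. Larvae may retain what you supplied without correcting it.

You are aiming for performance close to that of the natural community. Survival below the germ-free level would mean the mixture is doing harm. If the larvae do badly, try lowering the first strain's share before exchanging any isolates.

Support for DNA-based recipes is limited, and laboratories have had mixed results. DNA also counts dead cells and favours taxa with many 16S copies, so let step 5 decide whether the recipe suits your flies.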